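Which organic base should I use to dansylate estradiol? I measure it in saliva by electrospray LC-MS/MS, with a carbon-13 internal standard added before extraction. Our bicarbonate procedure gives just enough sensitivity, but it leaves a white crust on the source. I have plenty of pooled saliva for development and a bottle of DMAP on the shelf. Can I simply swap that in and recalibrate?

The better first choice is quinuclidine, which should preserve the yield you get with buffer. Expect DMAP to lose around a third of your dansyl product, and more than half if you ever move to pyridine-3-sulfonyl chloride. It does promote estradiol's reaction with the activated aryl fluoride MPDNP-F, so its suitability depends on the reagent.

Recalibrating cannot recover that signal. Your labeled standard suffers the same loss, leaving the ratios looking normal while your weakest samples slip below the quantification limit.

Dissolve quinuclidine free base in acetonitrile and add it to the dried extract with dansyl chloride, allowing enough base to take up all the HCl formed. Begin with 15 minutes at 60 °C, then adjust base concentration and time in replicate spiked saliva extracts until the response levels off.

This advice rests on little data, so verify it. Derivatize equal amounts of estradiol with quinuclidine and with buffer, desalt both the same way, and calculate 100 × (quinuclidine product area)/(buffer product area). Use raw areas and aim for about 100%, then determine your quantification limit in saliva.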